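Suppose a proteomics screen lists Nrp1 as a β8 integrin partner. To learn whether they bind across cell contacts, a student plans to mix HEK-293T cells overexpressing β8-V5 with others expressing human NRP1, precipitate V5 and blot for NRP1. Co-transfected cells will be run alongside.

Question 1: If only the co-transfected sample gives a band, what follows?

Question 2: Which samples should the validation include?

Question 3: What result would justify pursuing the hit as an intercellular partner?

Answer 1: A hasty "same-cell binding only" would overlook that, here, neighbouring NRP1 co-precipitates detectably only when the integrin cells also express Nrp1. The support goes no further than unquantified blots of this pair.

Answer 2: Add β8-plus-rat-Nrp1 cells mixed with human NRP1 cells, and blot with a verified human-specific antibody. Include empty-vector neighbours to check specificity, and separately prepared, combined lysates to check binding after lysis.

Answer 3: Pursue it if the added co-culture gives a band and both controls are clean, reporting any dependence on Nrp1 in the integrin cells.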